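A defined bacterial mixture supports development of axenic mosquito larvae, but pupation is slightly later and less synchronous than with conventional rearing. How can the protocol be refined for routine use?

Adjust the food first, because a small delay with greater spread usually reflects slightly limited nutrition. The mixture is basically working. Try these changes in order:

1. Compare your current ration with 1.5 times as much, given in small portions to avoid fouling. Autoclaving destroys some vitamins, so also try irradiated diet or filter-sterilised B vitamins. Shield supplements from light, which degrades riboflavin.
2. Start with larvae hatched within a two to four hour window, inoculate them together, and fix density at around one per 2 to 5 ml. This often tightens pupation by itself.
3. Standardise the inoculum by growing strains separately from frozen stocks, washing them and mixing by viable count. Start near 10⁶ CFU/ml and test tenfold either side. Plate the water midway through development, and reinoculate if members have dropped out.
4. If the gap persists, add one or two isolates from your conventional trays, or heat-killed yeast.

Use at least three vessels per treatment, and include axenic larvae given conventional rearing water on the same sterile diet. If those also lag, the cause is diet, vessels or egg sterilisation. If they catch up, work on the community.

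Once median pupation time, its spread, survival and adult wing length are consistent over three batches, fix the protocol. A reproducible delay of about a day is acceptable for most purposes.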